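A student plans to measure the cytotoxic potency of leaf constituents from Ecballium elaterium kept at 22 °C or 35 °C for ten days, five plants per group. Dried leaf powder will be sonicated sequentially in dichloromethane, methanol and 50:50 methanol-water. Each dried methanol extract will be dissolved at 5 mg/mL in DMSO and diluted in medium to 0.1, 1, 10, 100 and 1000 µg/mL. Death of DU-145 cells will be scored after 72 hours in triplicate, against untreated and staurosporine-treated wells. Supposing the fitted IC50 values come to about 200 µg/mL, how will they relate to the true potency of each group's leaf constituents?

The stock is only 5 mg/mL, so the upper doses carry a great deal of solvent. Wells at 10, 100 and 1000 µg/mL contain 0.2%, 2% and 20% DMSO. Over 72 hours, cultured cells generally tolerate roughly 0.5%, are impaired at around 2%, and are killed by 20%. An IC50 of 200 µg/mL corresponds to 4% DMSO, about where solvent alone could put the midpoint. Neither untreated nor staurosporine-treated wells would reveal this.

Sharing the solvent does not rescue the comparison between temperatures, because DMSO pulls both curves towards the same value and can hide a real difference. The student needs a much stronger stock, such as 100 to 200 mg/mL if soluble, with DMSO held constant at 0.5% or less and a matched vehicle control.

The fitted values will therefore largely reflect DMSO toxicity and overstate the potency of the methanol extracts. The true IC50 values are probably higher, possibly far higher, and these data cannot show whether growth temperature changes them.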